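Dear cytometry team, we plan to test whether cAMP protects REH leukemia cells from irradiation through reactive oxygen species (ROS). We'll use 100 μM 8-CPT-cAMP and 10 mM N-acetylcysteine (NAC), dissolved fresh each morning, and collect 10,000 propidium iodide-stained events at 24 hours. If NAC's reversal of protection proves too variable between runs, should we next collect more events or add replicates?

Oxidized NAC stock would be most people's first suspect, but you make yours daily.

Our concern is that the word "reversal" assumes your reagent does only one thing. When a tool also acts on the measured outcome in another way, greater precision just sharpens the wrong number. Enzymologists see this with valinomycin, which is added to release an enzyme from a membrane voltage but can also inhibit it, concealing the expected speedup.

Your error would run the other way and create an effect. NAC plus 8-CPT-cAMP kills these cells without any radiation, apparently regardless of ROS removal, although neither is troublesome separately. You would score those deaths as evidence that protection needs ROS.

Please spend the next booking on ascorbate in place of NAC. Pretreat with 100 μM for one hour, add the agonist, and wait 45 minutes before giving 10 Gy. Bring vehicle, single treatments and the double treatment, each irradiated and unirradiated, plus two-hour CellROX Green samples to verify scavenging. We'll read the unirradiated double treatment first, and replicates will be worth adding if it shows no excess death.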